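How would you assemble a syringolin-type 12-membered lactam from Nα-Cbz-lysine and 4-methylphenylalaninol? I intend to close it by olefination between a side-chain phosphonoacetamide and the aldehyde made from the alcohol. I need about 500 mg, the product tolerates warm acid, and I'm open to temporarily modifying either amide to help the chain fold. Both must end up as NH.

Best answer: Your two candidate sites lie at very different distances from the electrophile. A substituent big enough to reshape a chain is also big enough to cover a neighbouring reaction site, so the choices aren't equivalent.

The central amide looks like the natural hinge, but its nitrogen is on the aldehyde's α-carbon. A 2,4-dimethoxybenzyl (Dmb) group there can cost you the whole cyclization, probably through hindrance, though direct comparisons are scarce.

Put Dmb on the lysine ε-nitrogen. Reductively aminate with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight, and only then acylate with diethylphosphonoacetyl imidazolide (2 equivalents). Couple your amino alcohol and oxidize with periodinane. Add the aldehyde over two hours to Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, reaching 5 mM. After overnight closure, remove Dmb and Cbz with 9:1 TFA/thioanisole at 50 °C for four hours.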